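Glance over single mammary cells grown in gel, and you might conclude that wells without a visible organoid held no progenitor. Yet replating those wells often yields colonies. Some progenitors simply make small clones, so counting by eye shortchanges the populations rich in them.

Fly geneticists can lose mutants similarly. After excising a transposon, they keep lines whose PCR product shows a sizeable deletion. But a line with a normal band can lack detectable protein, possibly through a tiny lesion far away. Both screens demand that a real thing be conspicuous, and so lose a whole class of real things.

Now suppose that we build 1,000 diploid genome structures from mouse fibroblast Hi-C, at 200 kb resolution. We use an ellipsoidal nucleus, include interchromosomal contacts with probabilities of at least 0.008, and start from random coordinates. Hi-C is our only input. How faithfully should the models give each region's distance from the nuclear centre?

Here too, admission depends on being prominent, so every mistake falls on the faint cases. The rare contacts are our small clones and overlooked mutants. They differ in mattering as a crowd: each is slight, but together they position the chromosomes. We therefore test them by restoring them together.

In human fibroblast simulations, a cutoff of 0.008 distorts radial profiles and weakens the separation of active and inactive compartments. I would suspect misplaced regions in mouse as well.

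Take the interchromosomal cutoff down to about 0.002, keeping contacts that occur in just two structures per thousand. Since that value comes from idealized human data, calibrate it. Treat one mouse population as truth, simulate its contact map, and rebuild three times at each of several cutoffs. Choose one that recovers the known radial profiles.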